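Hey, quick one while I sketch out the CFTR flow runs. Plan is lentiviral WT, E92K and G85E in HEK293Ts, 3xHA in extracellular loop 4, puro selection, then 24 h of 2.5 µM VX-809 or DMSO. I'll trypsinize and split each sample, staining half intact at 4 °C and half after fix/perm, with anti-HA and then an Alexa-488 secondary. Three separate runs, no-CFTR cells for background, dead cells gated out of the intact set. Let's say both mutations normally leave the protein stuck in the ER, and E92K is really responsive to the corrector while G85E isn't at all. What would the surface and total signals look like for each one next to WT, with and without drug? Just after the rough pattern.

You should see E92K climb from near background to a substantial surface signal with VX-809, while G85E stays near background. After subtracting the no-CFTR signal, the rough pattern is:

| Variant | Surface, DMSO | Surface, VX-809 | Total, DMSO | Total, VX-809 |
|---|---|---|---|---|
| WT | High | Somewhat higher | High | Somewhat higher |
| E92K | Near zero | Much higher, possibly near WT | Below WT | Rises toward WT |
| G85E | Near zero | Unchanged | Below WT | Unchanged |

Intact cells only show HA that has reached the plasma membrane, whereas permeabilizing also exposes the ER pool. Both mutants should therefore stain clearly for total protein, though probably below WT because retained CFTR gets degraded. Corrected E92K escapes that fate, so its total rises, but by a smaller fold than its surface signal. WT gains a little because its own folding is inefficient.

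Could the tag itself distort this? It would have to block WT export or change how the mutants fold, but loop 4 is the standard tagging site because it tolerates 3xHA. It's also in the second membrane-spanning domain, while both mutations and the VX-809 pocket are in the first. Every construct carries the same insert, and you aren't measuring channel activity, so a modest tag effect won't change the pattern.

Normalize surface and total separately to WT with DMSO within each run.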